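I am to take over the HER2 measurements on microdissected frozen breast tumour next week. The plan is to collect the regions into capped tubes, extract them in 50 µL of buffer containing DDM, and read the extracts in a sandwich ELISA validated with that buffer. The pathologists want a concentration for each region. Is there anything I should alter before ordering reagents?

Microdissected tissue and DDM together ring a bell, so I should pin down why. The detergent reduces protein and peptide identifications when FFPE breast cancer regions are processed in drops hanging under a Teflon chip and then put onto Evotips. If that were my job, I would begin with 25 mM TEAB alone and check it on matched regions, since the finding doesn't hold in every lab.

My samples, though, go from a capped tube to an antibody assay. The explanation for that loss is still open: it might involve the stability of the drop, or the C18 clean-up, or the LC-MS. I have none of those steps, and I am not even making peptides, so it makes no difference here which explanation is right.

What I need is HER2, a membrane protein, extracted consistently into the buffer for which the assay was validated. Taking out the detergent would risk poorer recovery and put me outside that validation. I'll order the usual DDM buffer and run the ELISA as written, with its normal standards and controls.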